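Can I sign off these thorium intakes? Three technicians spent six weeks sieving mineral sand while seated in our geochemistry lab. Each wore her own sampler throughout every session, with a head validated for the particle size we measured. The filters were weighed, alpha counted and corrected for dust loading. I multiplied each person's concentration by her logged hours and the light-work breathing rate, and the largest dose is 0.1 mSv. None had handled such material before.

Scaling these figures up for hidden exposure would overstate them. Air records can run severalfold low when a job average stands in for an individual, the head misses coarse dust, or hard labour raises breathing. That is why heavily exposed workers need urine or lung checks. Your technicians each wore a validated sampler for their entire exposure, so nobody's figure is borrowed from a colleague, and seated sieving is light work. Keep your calculation of concentration times hours times 1.2 m³/h, and sign off the intakes as they stand.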